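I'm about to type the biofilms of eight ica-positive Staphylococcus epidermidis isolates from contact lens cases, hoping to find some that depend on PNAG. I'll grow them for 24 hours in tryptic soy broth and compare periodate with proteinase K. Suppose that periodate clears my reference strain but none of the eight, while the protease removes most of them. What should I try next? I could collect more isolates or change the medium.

Most people would blame stale periodate, but a cleared reference would show that it was active. What would remain is a gap between what the reagent does and what you score: it changes a molecule, whereas you measure the collapse of a whole layer. Wherever those differ, the reaction can succeed while the layer stays put, still supported by the changed molecule.

Periodate opens PNAG's sugar rings, and breaking the chain takes a further hydrolysis. This probably explains why even heavy PNAG producers can resist it while a reference biofilm comes away. Protease sensitivity wouldn't close the matter, because one matrix can need protein and PNAG together. By starting a new collection, you might throw away exactly the isolates you wanted.

Keep the isolates and the medium, since periodate resistance wouldn't have excluded PNAG dependence. Try the PNAG-cleaving enzyme dispersin B next, at 20 µg/ml for 30 minutes at 30°C, beside repeat periodate and protease wells and matched buffers. The comparison matters because experience is mixed, with some labs finding all their strains periodate-sensitive. Check production too, as carrying ica doesn't guarantee it. Boil equal amounts of cells in 0.5 M EDTA for five minutes, digest the supernatant with proteinase K, and dot blot with anti-PNAG antibody. Any blot-positive isolate that detaches with dispersin B is one you were looking for, and if the protease also removes it, record its matrix as mixed.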